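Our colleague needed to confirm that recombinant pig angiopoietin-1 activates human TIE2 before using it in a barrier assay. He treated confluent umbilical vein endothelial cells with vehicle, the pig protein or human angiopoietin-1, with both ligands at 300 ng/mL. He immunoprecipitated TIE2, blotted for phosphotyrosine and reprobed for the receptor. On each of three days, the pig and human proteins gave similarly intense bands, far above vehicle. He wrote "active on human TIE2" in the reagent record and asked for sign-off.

His method suits the question, and his reading of it is right.

A ligand from another species deserves extra care when its blot is flat or marginal. Weakly binding or poorly oligomerized angiopoietins may phosphorylate only a little TIE2 at cell-cell borders, and lysis blends that pool with the rest of the receptor. Before declaring such a protein inactive, one would stain confluent cells and compare the junctional ratio of phosphorylated to total TIE2 with that in vehicle-treated cells.

Here, however, the pig protein gave a band as intense as the human standard. Averaging over the cell can conceal a local response, but it cannot create a large increase. The blot has already detected activation, so junctional imaging would not change the decision.

He can finish the record in the ordinary way:

1. Select unsaturated exposures of the phosphotyrosine blot and the receptor reprobe, and confirm that the bands coincide at the size expected for TIE2.
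2. Measure each band with a consistent box and subtract the local background.
3. Divide phosphotyrosine by total TIE2 in each lane, so that uneven recovery during immunoprecipitation is not mistaken for signaling.
4. Compare each ligand's ratio with vehicle on the same membrane. If the vehicle band is too faint to measure reliably, express the pig response relative to the human standard.
5. Plot the three days individually, with their mean and spread. Each independent stimulation counts as one replicate, however many exposures he took.
6. Record the cell source, passage, ligand lot, dose and stimulation time.

The entry should say that this lot activates human TIE2 at 300 ng/mL in these cells. A claim of equal potency would need a dose series, since both ligands might be saturating, but he has made no such claim. Sign it off and let him begin the barrier assay.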